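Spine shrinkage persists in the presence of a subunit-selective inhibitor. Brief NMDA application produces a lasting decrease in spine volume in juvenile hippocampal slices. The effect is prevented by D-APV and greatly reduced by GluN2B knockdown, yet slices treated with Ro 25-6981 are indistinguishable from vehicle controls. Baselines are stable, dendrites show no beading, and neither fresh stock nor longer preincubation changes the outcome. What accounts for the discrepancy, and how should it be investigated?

The likeliest explanation is that shrinkage requires agonist binding to GluN2B, but not ion flow. D-APV prevents binding and knockdown removes the subunit, whereas Ro 25-6981 reduces channel opening allosterically. Alternatively, triheteromeric GluN1/GluN2A/GluN2B receptors, which Ro inhibits only partly, may pass enough current.

1. Test 2 µM conantokin-G against vehicle, applied 40 minutes before recording and throughout. It competes at the GluN2B glutamate site and should largely prevent shrinkage. It also inhibits triheteromers and its selectivity is incompletely characterized, so interpret it alongside the knockdown.
2. Compare 100 µM 7-chlorokynurenate and, separately, MK-801 against 50 µM D-APV, confirming that NMDA currents are abolished. Persistent shrinkage supports non-ionotropic signaling, while a block implicates residual current.
3. If ion flow is required, record NMDA responses in 1 to 3 µM Ro at the induction dose, since inhibition by this drug class weakens at low agonist concentrations. Also test whether knockdown simply reduces total current more than Ro does. Rescue with knockdown-resistant GluN2B versus GluN2A then helps separate subunit identity from receptor number.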